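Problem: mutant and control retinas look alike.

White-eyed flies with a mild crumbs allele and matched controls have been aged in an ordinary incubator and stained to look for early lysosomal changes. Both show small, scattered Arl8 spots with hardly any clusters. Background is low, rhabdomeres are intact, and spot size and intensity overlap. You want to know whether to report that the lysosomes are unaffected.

The controls lack their usual rows of Arl8 compartments near the rhabdomere bases. That alignment appears reliably only with bright days, so scattered spots with few clusters suggest underexposure. The mutant defect also depends on light, probably through rhodopsin turnover, and imaging more of these retinas is unlikely to reveal it.

Put a lux meter beside the vials. A few hundred lux may be roughly tenfold too low. Age fresh adults for five days at 25°C on food with carotenoids, alternating 12 hours at 2,100–2,500 lux with 12 dark hours. This allele tolerates ten such days. Dissect both groups around the middle of the light period.

Inspect the controls before measuring anything. Rows mean you can proceed, while frequent large clusters suggest overexposure or light entering at night. Verify mutant rhabdomeres with phalloidin, then look for larger, brighter spots.

The dim-light diagnosis is an inference, so test it by running your old conditions alongside. Calibrate other mutants individually, because some deteriorate within ten days on cycles of 1,200–2,000 lux and some reveal other endolysosomal defects in room light.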